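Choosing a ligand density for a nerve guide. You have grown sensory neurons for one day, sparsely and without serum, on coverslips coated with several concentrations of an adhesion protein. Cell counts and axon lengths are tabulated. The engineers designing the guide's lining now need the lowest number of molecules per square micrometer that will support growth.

Picking the weakest coating that works is unreliable, because glass itself supports attachment and axons, apparently through proteins the cells shed. Remeasure on gold nanodot arrays spaced 30–140 nm apart. Block the intervening glass with polyethylene glycol (PEG), and tether the protein by a membrane-proximal His tag. Take the widest spacing, d in nanometers, that reliably supports both attachment and growth. Report 1.155 × 10⁶/d² molecules/µm², assuming hexagonal packing and one protein per dot. Laboratories' findings differ, so test your background on bare glass and confirm that PEG alone stays cell-free.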